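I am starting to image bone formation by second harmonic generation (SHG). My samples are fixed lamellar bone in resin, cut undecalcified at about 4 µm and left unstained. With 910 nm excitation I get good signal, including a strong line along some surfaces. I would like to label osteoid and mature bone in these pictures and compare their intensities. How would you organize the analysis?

Let mineral decide the labels. Although mature bone has many more fibrils, expect deep unmineralized osteoid to be the brighter tissue. Its collagen seems already ordered, while mineral may suppress the signal from bone. Labeling by presumed fibril density would swap them.

First, capture both tissues in one frame, setting the gain so that your strong line does not saturate. Then obtain a calcium and phosphorus map from the very same section. The band is only around 8 µm across, so an adjacent slice is no substitute.

Align the images on osteocyte lacunae and leave the outer edges free to disagree. The bordering strip with SHG but little mineral is your candidate deep osteoid. Between rotating crossed polarizers, its birefringence should continue into the lamellae.

Finally, divide background-subtracted osteoid intensity by background-subtracted bone intensity, using neighboring areas of similar orientation outside the roughly 10 µm mineral gradient. The ratio should exceed one, but the evidence is slim and its size is unsettled, so measure it across your own animals.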